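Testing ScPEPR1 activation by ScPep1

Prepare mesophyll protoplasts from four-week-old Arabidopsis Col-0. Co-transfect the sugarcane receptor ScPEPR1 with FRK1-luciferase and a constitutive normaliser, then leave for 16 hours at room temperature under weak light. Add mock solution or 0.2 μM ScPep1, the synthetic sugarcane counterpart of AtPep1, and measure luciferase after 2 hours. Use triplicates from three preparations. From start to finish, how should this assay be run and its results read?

Col-0 carries its own Pep receptors, AtPEPR1 and AtPEPR2, which could activate FRK1 if they recognised ScPep1. Pep recognition is largely restricted to the same plant family, however, so a grass peptide is unlikely to trigger them appreciably. Col-0 is a suitable host, and the usual empty-vector control will reveal any background response.

Transfect receptor and empty-vector samples in parallel, incubate for 16 hours, and treat each with mock or peptide for 2 hours. Divide luciferase by the normaliser, average the triplicates, and calculate peptide-to-mock induction for each of the three preparations. Consistent induction with ScPEPR1, above that with empty vector, indicates that ScPep1 activates the sugarcane receptor.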